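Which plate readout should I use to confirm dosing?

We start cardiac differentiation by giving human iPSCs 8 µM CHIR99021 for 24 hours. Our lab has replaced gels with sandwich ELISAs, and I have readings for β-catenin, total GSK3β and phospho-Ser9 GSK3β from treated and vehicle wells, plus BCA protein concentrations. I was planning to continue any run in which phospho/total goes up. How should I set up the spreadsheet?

Best answer: Base the decision on β-catenin. Your ratio can increase with no additional phosphorylated protein, because CHIR99021 can reduce how much GSK3β cells contain. That occurs in SH-SY5Y cells with 10 µM for 24 hours, for instance. The change is in the sample itself, so an ELISA is affected just as a blot is.

Give each analyte its own column, calculated as (treated concentration/treated BCA protein) divided by (vehicle concentration/vehicle BCA protein). Continue a run when protein input is comparable and β-catenin clears your threshold. Do not normalize everything to GSK3β or flag a run because GSK3β is below vehicle. Keep phospho-Ser9 for information only, as an ATP-competitive inhibitor works without it, and display the ratio only next to both underlying columns.

To choose the threshold, use several independent runs, preferably verified with a Wnt reporter or AXIN2. Verified runs should clear it, while one vehicle well compared with another should not. Those runs will also reveal whether your line loses GSK3β at all, which is not guaranteed.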